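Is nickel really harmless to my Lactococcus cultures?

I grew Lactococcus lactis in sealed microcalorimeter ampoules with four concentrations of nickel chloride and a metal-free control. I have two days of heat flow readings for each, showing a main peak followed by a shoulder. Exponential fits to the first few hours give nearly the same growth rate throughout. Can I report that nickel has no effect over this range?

Best answer: Cumulative heat H tracks both biomass made and nutrient used, so plotting heat flow P against it shows how growth responds to dwindling food. Do that, then fit the peak and shoulder as separate, consecutive phases, keeping H cumulative:

P = r0·H·(H0 − H)/(H0 − H + Hf)

H0 is the heat at exhaustion. Compare each phase with the control on both maximal rate r0 and half-saturation constant Hf (larger means lower apparent affinity). Your early rates cannot clear nickel, because those two parameters can shift and cancel, and the shoulder may be the sensitive phase.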